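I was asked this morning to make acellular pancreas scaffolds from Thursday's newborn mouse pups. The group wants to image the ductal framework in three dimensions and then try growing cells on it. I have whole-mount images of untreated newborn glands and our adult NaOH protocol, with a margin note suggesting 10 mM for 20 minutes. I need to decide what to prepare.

Will milder alkali be enough? I doubt it. Matrix this young collapses even at that dose, probably because the cells were propping it up. I must therefore strengthen it before lysing anything. Formaldehyde would fix the cytoplasm too, so I want EDC, a crosslinker thought to stay outside intact cells.

Each gland will go straight into freshly made 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. Next come 2 hours of acetone with a change midway, 10 mM NaOH until transparent, and about 500 U of DNase I for 2 hours at 37°C. I'll rock everything and rinse with ultrapure water after each treatment. Three days in PBS with penicillin and streptomycin and 4 hours in medium finish the job.

The benefit is only documented qualitatively, so I'll omit EDC from a few glands and compare both sets with native tissue. I'm looking for open ducts and unbroken laminin, with no nuclei or cytoplasm. If E-cadherin lingers, I'll try less crosslinking.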